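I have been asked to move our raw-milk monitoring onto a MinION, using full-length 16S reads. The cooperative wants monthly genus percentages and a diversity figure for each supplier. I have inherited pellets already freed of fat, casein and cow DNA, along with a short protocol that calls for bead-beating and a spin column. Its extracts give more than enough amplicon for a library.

Longer reads cannot recover DNA that never left a cell. With beads alone, I risk reporting too little Staphylococcus and Streptococcus and too low a Shannon diversity, and a healthy library yield would not warn me.

So I need to weaken the walls first. I will give each pellet half an hour at 37 °C with lysozyme and 100 U mutanolysin, then half an hour at 55 °C with 10 µL of 12.5 mg/mL proteinase K. Longer digestion should add little. After ten minutes at 70 °C, I will still use the beads and column, since dropping them can cost much of the yield.

How hard should I beat? Maximum power might misrepresent other genera. I will put intact cells of staphylococci, streptococci, Gram-negatives and Corynebacterium, in known proportions, through the whole procedure at low and high intensity, then take the closer match. A purified DNA standard would bypass lysis entirely.

Other laboratories report mixed outcomes, so I should also split one milk into replicates and see whether the enzymes change its profile beyond ordinary scatter.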